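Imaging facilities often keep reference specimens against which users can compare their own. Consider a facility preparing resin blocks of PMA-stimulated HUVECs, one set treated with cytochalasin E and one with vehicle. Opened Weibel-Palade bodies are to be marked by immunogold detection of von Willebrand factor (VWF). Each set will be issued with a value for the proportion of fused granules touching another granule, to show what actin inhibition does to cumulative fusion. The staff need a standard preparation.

The most important specification is when the antibody is added. Including it during stimulation seems an efficient way to mark opening granules, but in these cells it acts jointly with cytochalasin E, raising the contact proportion from near one tenth to near one half. Antibody alone raises it marginally, and the drug alone does not raise it. A reference made that way would mislead every user who took it to show actin inhibition.

Expose the cells to 1 µM cytochalasin E or vehicle for 15 minutes, and maintain this during 10 minutes of 100 ng/ml PMA. Use antibody-free medium of identical pH. After fixation, label external VWF with antibody and 10 nm gold, embed, and score serial sections blind across at least three independent preparations. Record the value as a contact frequency, because touching does not demonstrate fusion. The two sets should give similar, low values.

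A contact-rich specimen can be made by including 1:500 antibody with the drug during stimulation, provided that its description names both agents. Issue only the antibody-free blocks as the actin-inhibited reference.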